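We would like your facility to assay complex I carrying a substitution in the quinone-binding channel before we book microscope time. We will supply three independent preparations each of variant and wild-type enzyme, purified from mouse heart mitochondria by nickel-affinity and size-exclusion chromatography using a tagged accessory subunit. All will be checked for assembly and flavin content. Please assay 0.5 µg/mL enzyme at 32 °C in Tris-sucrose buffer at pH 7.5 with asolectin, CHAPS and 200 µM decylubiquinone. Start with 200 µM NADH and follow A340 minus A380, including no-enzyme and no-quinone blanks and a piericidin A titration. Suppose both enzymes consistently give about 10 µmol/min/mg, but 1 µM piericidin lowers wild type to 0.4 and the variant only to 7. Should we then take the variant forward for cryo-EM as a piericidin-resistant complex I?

The residual rate of 7 µmol/min/mg corresponds to 3.5 µM NADH consumed per minute, or about 0.02 absorbance units per minute. That is readily measured, with both substrates in ample supply. The two-wavelength reading limits interference from scattering by lipid, and the blanks expose oxidation that needs no enzyme or no quinone. Inhibitor depletion is not a credible explanation either, since complex I is present at about 0.5 nM against 1 µM piericidin, and wild type is 96% inhibited in the same lipid and detergent.

The more serious question is whether the surviving activity passes through the quinone channel. Complex I can reduce quinones at its flavin, a reaction that piericidin does not block, so a variant with a dead channel could appear resistant. Here, however, wild type puts a ceiling of about 0.4 on that route under these conditions. The variant would need to accelerate it more than seventeenfold through a substitution far from the flavin, while coincidentally losing just enough channel activity to match the wild-type total. A working channel with weaker inhibition explains the numbers much more simply, and the assembly and flavin checks give further protection against grossly altered enzyme.

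A contaminating dehydrogenase faces a similar difficulty. It would have to survive affinity and size-exclusion chromatography, supply most of the activity in three independent variant preparations, and be nearly absent from all three wild-type preparations. Nothing in the design suggests that it would.

The assay does not establish proton pumping or show exactly how inhibition is weakened, but neither is required to call the catalytic activity resistant. The planned titration will already indicate how far sensitivity has shifted, and the structural basis is what microscopy is meant to investigate. Additional control experiments would consume scarce mouse heart enzyme with little prospect of changing the decision. On these results, resistance would be well supported, and the variant should go forward for cryo-EM as proposed.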